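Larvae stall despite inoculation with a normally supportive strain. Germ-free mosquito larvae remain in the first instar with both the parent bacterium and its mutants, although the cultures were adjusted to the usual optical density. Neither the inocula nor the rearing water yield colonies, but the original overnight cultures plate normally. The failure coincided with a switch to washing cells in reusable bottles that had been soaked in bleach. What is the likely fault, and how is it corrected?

The likely fault is residual bleach in the bottles, which kills the bacteria during washing. Dead cells still scatter light, so the optical density appears correct while the larvae receive no live inoculum. Viable overnight cultures and sterile inocula place the loss at the washing step.

- Wash fresh cultures in new sterile disposable tubes with fresh sterile buffer, discarding any solution that was held in the suspect bottles.
- To confirm the cause, split one culture between a suspect bottle and a new tube, wash both with the same buffer, and plate dilutions. Loss of viability only in the bottle implicates it. A free chlorine strip dipped in a small rinse gives a quicker indication.
- If both portions die, remake the buffer and check its pH and water source.
- If bottles must be reused, rinse them repeatedly with deionised water until they test free of chlorine, then autoclave them. Autoclaving alone is no substitute for rinsing. Stubborn residue can be neutralised with 0.1% sodium thiosulfate, followed by another rinse.

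Stalled larvae often resume development when given live bacteria, which makes a useful confirmation, but the experiment should restart with newly hatched larvae because starvation and chlorine exposure could affect the results. Plating every final inoculum will reveal any recurrence by the next morning.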